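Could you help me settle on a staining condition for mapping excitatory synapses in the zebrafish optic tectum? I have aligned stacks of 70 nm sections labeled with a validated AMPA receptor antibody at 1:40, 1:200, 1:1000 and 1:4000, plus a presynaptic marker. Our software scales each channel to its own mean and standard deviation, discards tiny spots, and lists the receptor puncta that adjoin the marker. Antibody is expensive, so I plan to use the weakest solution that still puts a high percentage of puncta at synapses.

Choose the weakest solution that preserves synapse density, meaning marker-paired detections divided by imaged volume. With processing like yours, dilution tends to remove synaptic and nonsynaptic puncta together. Your percentage could hold steady across this hundredfold range while you detect only a half to an eighth as many synapses. Keep one detection cutoff, plot density against dilution, and stop before it drops. Save the percentage for comparing different antibodies against that receptor. The evidence is limited and comes from mouse cortex, so plot both quantities to check the pattern in fish.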